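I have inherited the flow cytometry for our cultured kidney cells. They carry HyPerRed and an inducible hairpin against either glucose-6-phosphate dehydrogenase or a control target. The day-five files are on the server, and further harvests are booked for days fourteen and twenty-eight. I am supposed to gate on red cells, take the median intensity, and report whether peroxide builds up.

I should confirm that HyPerRed still responds in both lines at every harvest. Weeks of disturbed redox metabolism may extinguish it faster than time alone, so my red gate could discard the most stressed cells. The evidence is slim and comes from flies, so I will check directly, comparing ungated red intensities with sensorless cells and adding peroxide to an aliquot. I will compare only harvests where both lines are visible and responsive, and tally dark cells per line as unmeasurable. For late harvests, I will also fix cells and stain for 4-hydroxynonenal to measure damage independently.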